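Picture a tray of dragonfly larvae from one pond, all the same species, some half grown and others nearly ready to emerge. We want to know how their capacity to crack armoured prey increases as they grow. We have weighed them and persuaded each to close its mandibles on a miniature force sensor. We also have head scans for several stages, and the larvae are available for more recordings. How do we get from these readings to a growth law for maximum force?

You will notice that the little ones gape widest, and you may want to boost their readings using a standard curve. But wide compared with what? Each larva has its own best angle, and that angle may change as it grows. A small larva gaping widely could be right at its peak while a large one is too nearly closed. You would be compensating the wrong animal.

So begin by giving every size class several plate spacings. Film from two directions to find the joint axis, the contact point and the angle θ.

Next, make the forces comparable. Divide by the cosine of the angle between the bite and the sensor axis. Multiply by the ratio of contact out-lever to tip out-lever, measuring both perpendicular to the joint axis, and allow for any changes in sensor leverage.

Now turn the scans into a prediction:

F(θ) = σ exp[−β(1 − L(θ)/Lopt)²] × (V/Lopt) × cos φ(θ) × Li(θ)/Lo.

Read that as stress, times area, times alignment, times leverage. Stress falls from its peak σ as fibre length L leaves its optimum Lopt, at a rate set by β. Borrow σ and β from this species or a near relative. V is muscle volume, φ is pennation, and Li and Lo are the effective in-lever and out-lever. Rotate the scanned mandible to obtain L, φ and Li.

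Here comes the step to remember. Use nonlinear least squares to find where L reaches Lopt, separately in each class. You want at least eight larvae within roughly 25% of each scanned animal's mass. Regress those angles on mass, and pool them only if the data justify it.

Divide each curve by its maximum to get f, divide your forces by f, and refit. If f falls with mass, your exponent rises. If f climbs, it drops.

Afterwards, look for tighter scatter and residuals unrelated to angle, and repeat without the sparse classes. Stay cautious, because fitting well is not independent confirmation. We have assumed maximal effort, negligible passive forces and unchanging σ and β, and the evidence for shifting optima is still narrow. Your larvae must show you whether theirs shift, and which way.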